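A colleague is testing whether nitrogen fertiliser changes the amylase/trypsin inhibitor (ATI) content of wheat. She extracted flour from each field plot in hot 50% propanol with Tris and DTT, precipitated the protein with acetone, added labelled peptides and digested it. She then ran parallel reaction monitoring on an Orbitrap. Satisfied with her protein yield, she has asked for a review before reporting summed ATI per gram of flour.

Most people would start with this strong solvent, since it recovers nearly all flour protein. However, ATIs are salt-soluble and form only a few percent of that protein, so bulk yield hides their loss. Expect mild ammonium bicarbonate to give a higher sum. Her workflow particularly under-recovers 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, without a compensating gain in CM types.

She should extract 50 mg of fresh flour twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. She should dry the pooled supernatants, redissolve them in equal volumes of Tris (pH 8.5) and 1-propanol, and add labelled peptides. Reduction, alkylation, drying and overnight trypsin digestion follow. Because fertiliser changes protein content, she should also report ATI per total protein.

Neither high resolution nor labelled peptides can correct for protein lost earlier, and no general correction factor exists. Laboratories have had mixed results with these extractions, so she should first run a few flours both ways in replicate and compare each ATI.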